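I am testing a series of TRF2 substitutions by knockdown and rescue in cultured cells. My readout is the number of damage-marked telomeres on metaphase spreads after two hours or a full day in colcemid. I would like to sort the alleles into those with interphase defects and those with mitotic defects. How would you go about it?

Add untreated interphase nuclei for every allele. Two-hour spreads reflect interphase damage only while mitotic deprotection takes its normal four hours or so, and limited evidence suggests that one substitution can hasten it.

First confirm that knockdown raises nuclear foci and wild-type rescue suppresses them. Then subtract the wild-type rescue mean from the mutant mean within each assay and replicate. Extra nuclear foci mean early metaphase damage may be inherited. Extra two-hour foci with normal nuclei indicate accelerated mitotic deprotection. Extra foci only after a day mean prolonged arrest is still required.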